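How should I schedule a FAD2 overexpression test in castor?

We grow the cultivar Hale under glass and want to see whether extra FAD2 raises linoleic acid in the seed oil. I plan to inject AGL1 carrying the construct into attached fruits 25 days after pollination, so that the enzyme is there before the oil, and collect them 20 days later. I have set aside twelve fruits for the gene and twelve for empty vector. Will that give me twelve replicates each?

It will probably give you close to none. Castor seeds that young tolerate injection badly, possibly because the endosperm is still dividing, and day 30 is hardly safer. Many look fine after five days and abort later.

Move the injections to roughly 40 days after pollination. Some oil will already be present, softening the linoleic acid shift, but you catch the fastest synthesis with seeds that can reach harvest.

Then set aside more fruits, because 50–60% will still be lost. Divide your target by survival and by the share of survivors expressing FAD2. Assuming 40% and 75%, respectively, 12 ÷ 0.4 ÷ 0.75 gives 40 per treatment. Replace that expression guess once you have your own figure.

Spin down AGL1 at OD 0.2 and take it up in the same volume of MS plus 30 g/L sucrose and 100 µM acetosyringone. Push a 0.33 mm needle through the fruit wall into the endosperm, prick a pressure outlet in the seed, and infiltrate around 300 µL. Treat controls at the same age, and confirm expression at collection.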